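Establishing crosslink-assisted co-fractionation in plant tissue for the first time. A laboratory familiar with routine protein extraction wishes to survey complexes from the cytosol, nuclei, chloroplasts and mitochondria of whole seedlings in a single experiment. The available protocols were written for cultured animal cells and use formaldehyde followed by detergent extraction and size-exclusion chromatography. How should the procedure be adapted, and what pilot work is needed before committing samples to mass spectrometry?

I would vacuum infiltrate the formaldehyde, then grind frozen, since cuticles, air spaces and walls are the main obstacles. Start with 1 g of seedlings in 0.5% formaldehyde in phosphate buffer for 10 minutes, then infiltrate 125 mM glycine, rinse and freeze. Extract in HEPES with 1% SDS, protease inhibitors and PVPP, sonicate and clarify. Avoid heating, which reverses crosslinks, and keep SDS in the column buffer.

Pilot three things:

- Titrate 0, 0.25, 0.5, 1, 3 and 6% formaldehyde, choosing the lowest dose that preserves complexes in SDS.
- Blot fractions and pellets for proteasome, histone H3, RbcL and mitochondrial ATP synthase to check each compartment. Add Complex I and the small mitoribosomal subunit, since matrix-exposed complexes can crosslink poorly and elute as monomers even when cytosolic ones hold. Plants may differ, so compare with a native separation, and use that for complexes that only survive natively.
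- Confirm that three independent preparations give matching profiles.

Run a few fractions by MS first to assess Rubisco interference. If nuclear or mitochondrial coverage is poor, enrich those organelles separately.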